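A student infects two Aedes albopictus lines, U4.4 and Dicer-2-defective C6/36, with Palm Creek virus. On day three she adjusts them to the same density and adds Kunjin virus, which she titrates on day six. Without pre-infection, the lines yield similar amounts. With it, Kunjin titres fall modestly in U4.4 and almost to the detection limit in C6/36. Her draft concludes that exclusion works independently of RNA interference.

**1. Does her conclusion follow?**

No. A usually benign virus can become cytopathic when RNA interference is missing, and dying cells make little Kunjin virus. C6/36 could have lost the normal exclusion mechanism and still show the larger drop. Her titres establish neither that Dicer-2 is dispensable nor that it opposes exclusion.

**2. Why are her controls insufficient?**

Damage may only begin around days three to four, after she equalised densities. The Kunjin-only wells reveal nothing about what Palm Creek virus does to its host.

**3. What should she measure and report?**

She should follow both lines with Palm Creek virus alone until day six, using microscopy and MTT. Within each line, viability is 100 × infected signal / mock signal. It belongs beside exclusion, calculated as log10(Kunjin-only titre / pre-infected titre).

If C6/36 is sicker, its extra suppression probably reflects damage, and Dicer-2's role remains open. If both stay similarly healthy, this objection recedes. Evidence for the effect is narrow, so until she checks, she should call damage the leading untested explanation.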